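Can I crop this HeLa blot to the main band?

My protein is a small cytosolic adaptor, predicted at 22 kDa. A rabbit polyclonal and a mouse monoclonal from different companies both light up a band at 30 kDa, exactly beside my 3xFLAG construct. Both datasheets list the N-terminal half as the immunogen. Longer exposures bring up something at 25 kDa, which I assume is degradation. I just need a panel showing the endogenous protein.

You could be cropping out your protein. Changing the company or host animal does not make antibodies independent when the immunogen is the same, and an abundant cross-reacting protein can easily outshine a scarce adaptor. Meanwhile, 3xFLAG adds mass and is acidic enough to slow migration further, so the native adaptor may well run below your construct.

The most useful experiment is a knockout or siRNA knockdown that you have validated independently of this blot. Run it against the same amount of parental HeLa lysate. Probe with both existing antibodies plus one against the C-terminal half, and ask separately whether 25 and 30 kDa fade with each.

Also put a tag-free transfection between your 3xFLAG and empty-vector lanes, detecting with an anti-adaptor antibody. You need that lane because there is no dependable number to subtract for a tag.

Accept the band that fades, reacts with antibodies to both halves and lines up with the tag-free product. That could be either candidate, or neither. For now, show both and leave them unassigned.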